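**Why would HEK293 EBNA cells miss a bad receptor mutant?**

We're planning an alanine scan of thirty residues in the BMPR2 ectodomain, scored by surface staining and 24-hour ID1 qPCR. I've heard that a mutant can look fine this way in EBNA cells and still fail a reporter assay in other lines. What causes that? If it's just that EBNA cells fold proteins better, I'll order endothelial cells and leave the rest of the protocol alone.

**Best answer**

The cause is unknown, and the mismatch is established only for N126S. Production cells might fold the receptor better. Alternatively, high expression and early qPCR might let a weakened receptor saturate the response, in which case new cells alone might not help.

So order the endothelial cells, but run them beside EBNA at three DNA doses, with identical BRE-luciferase readout, timing and serum. Where only EBNA passes a mutant at every dose, trust the endothelial line. Where less DNA or matched conditions reveal the defect in EBNA, use those settings for your scan.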